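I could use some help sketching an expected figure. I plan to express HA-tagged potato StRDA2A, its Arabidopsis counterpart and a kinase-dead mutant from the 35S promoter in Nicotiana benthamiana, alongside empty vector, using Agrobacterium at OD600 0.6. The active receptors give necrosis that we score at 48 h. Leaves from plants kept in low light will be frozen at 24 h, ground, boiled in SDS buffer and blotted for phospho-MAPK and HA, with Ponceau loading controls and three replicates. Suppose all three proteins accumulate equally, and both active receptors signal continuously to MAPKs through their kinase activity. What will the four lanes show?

By 24 h the receptors should be expressed, and you are sampling a day before you score necrosis, so there should still be responding tissue to extract. MAPK activation after a pulse of elicitor often fades within an hour, but continuous signalling should keep a phosphorylated pool present at harvest. Agrobacterium itself can stimulate these kinases, although any response remaining after a day should be modest and shared by all four treatments, so it only sets the baseline.

On the phospho-MAPK blot, draw strong bands in the StRDA2A and Arabidopsis lanes at roughly 46–48 kDa for SIPK and 43–44 kDa for WIPK, with the upper band probably more prominent. The two active lanes need not match exactly. Draw faint or absent bands for the kinase-dead mutant and empty vector, at about the same level as each other. The HA blot should have equally strong receptor bands in the three construct lanes and none with empty vector, and Ponceau should show an even Rubisco band near 55 kDa across all four.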